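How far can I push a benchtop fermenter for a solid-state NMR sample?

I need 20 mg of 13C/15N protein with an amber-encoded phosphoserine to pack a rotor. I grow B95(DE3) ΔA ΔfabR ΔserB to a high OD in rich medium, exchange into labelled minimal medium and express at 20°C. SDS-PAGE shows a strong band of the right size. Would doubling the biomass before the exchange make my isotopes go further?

It might give more protein, but as much as nine tenths could be missing the phosphate. Your strain has no release factor 1, so when phosphoserine insertion fails, near-cognate tRNAs supply an ordinary residue and the band looks just as good. A fermenter does not remove that competition, and phosphatase inhibitors cannot help.

Drop the biomass stage and the exchange. Seed complete labelled medium, such as Celtone complete, with one hundredth of its volume of non-inducing overnight culture. Grow at 37°C, add 1 mM IPTG at an OD600 of 0.6–0.8 and stay warm.

First try 25, 30 and 37°C in the unlabelled equivalent. Run the purified samples on Phos-tag beside an unphosphorylated control and calculate shifted/(shifted + unshifted) intensity. Pick the soluble condition with the highest fraction, even if it yields less. Around 0.8–0.9 is a reasonable hope at 37°C, although support for that figure is narrow and your site or vessel may differ. Verify the labelled batch by Phos-tag and mass spectrometry before packing the rotor.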